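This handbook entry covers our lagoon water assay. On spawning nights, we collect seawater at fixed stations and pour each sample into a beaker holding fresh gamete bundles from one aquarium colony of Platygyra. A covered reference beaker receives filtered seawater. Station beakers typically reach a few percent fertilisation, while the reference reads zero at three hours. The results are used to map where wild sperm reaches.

1. Treat counts as upper bounds, because the bundles' own sperm could explain every embryo despite a blank reference.

2. Rescore all beakers at six hours, because selfing can emerge late. Evidence for this is limited, so check each donor.

3. Genotype the donor and 36-hour larvae at several hundred SNPs, because only non-maternal alleles, beyond typing error, demonstrate wild fathers.

4. Map fertilisation multiplied by the fraction of larvae with wild fathers, because subtracting the reference can leave selfed embryos counted. Mark stations without genotypes as unconfirmed.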